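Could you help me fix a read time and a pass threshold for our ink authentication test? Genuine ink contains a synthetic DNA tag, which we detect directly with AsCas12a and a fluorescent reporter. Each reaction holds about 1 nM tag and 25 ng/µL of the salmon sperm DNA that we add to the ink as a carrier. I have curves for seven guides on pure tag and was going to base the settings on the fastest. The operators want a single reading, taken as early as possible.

Settle the guide in carrier DNA first, or your read time may fail genuine ink. Cas12a pauses at decoys, which are unrelated sites with a PAM and a matching seed. Guides can be delayed by severalfold different amounts even with equal decoy counts, so your fastest could be overtaken.

1. Write out each seed, the eight spacer bases nearest the PAM, as guide RNA. Calculate its purine (A plus G), GC and U fractions.
2. Favor five or more purines, then low GC achieved through adenine. Demote pyrimidine-rich seeds, especially U-rich ones, which tend to suffer most.
3. Run the leaders in triplicate with and without your working amount of carrier. Subtract matching no-tag controls and find the time to half of plateau fluorescence.
4. Calculate r = half-time with carrier / half-time without. This describes robustness, but choose the guide with the shortest half-time with carrier.
5. Set the time and threshold where that guide clearly separates your weakest genuine ink from tag-free ink containing carrier.

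The ranking rests on few guides and has exceptions, so let step 4 decide.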